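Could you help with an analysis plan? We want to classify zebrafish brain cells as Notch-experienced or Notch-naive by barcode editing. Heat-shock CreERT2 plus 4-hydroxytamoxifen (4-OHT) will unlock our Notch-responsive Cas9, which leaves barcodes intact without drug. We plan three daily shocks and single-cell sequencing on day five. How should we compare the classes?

Leaky editing is the usual worry, but your barcodes stay intact without drug. I'd question the class defined by a missing mark, since it inherits everything the marking procedure misses. In mouse cortex, small tracer injections skip the earliest-born neurons, and classifying those by default can reverse the inferred birth order.

Your naive class will similarly contain signalling cells that never unlocked Cas9, weakening the contrast. Data are limited, but three spaced shocks add little to one, which edits around a fifth of barcodes. Seventeen reach around four fifths, with larger deletions and no detectable survival penalty.

Shock for 35 minutes at 37°C at eight hours, then maintain 10 µM 4-OHT. At 24 hours, put each embryo in a PCR tube and run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C. Confirm the gain by sequencing, then compare the classes as "edited" and "unedited".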